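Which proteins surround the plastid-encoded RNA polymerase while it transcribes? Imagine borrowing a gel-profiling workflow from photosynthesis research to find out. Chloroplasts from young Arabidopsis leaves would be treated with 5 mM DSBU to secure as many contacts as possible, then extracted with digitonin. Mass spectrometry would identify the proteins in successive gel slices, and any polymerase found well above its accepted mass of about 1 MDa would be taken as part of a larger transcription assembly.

The telling detail is that a high dose of DSBU comes before the detergent. To see why it matters, follow a protein from organelle to spectrum.

First, it must dissolve. Digitonin recovers less from these chloroplasts as DSBU increases, leaving essentially no bands at 5 mM, whereas DSBU added to a finished extract causes no such loss. Dodecyl maltoside (DDM) also yields little at that dose. It follows that the dose should come down, so cross-link with 1 mM DSBU for 2 hours at room temperature.

Second, it must stay with its partners. That usually rules out SDS, but SDS does not break covalent links. On the limited evidence available, it delivers more protein and identified cross-links at 2–9 MDa than digitonin, DDM or Triton X-100. Extract with 1% (w/v) SDS for 20 minutes at room temperature.

Third, it must enter the gel. A workable starting setup is a large-pore gel with 0.1% SDS in the cathode buffer and Coomassie left out of both sample and buffer.

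Fourth, it must be detected. SDS lanes take up stain weakly, so rely on the spectra, seeking known subunits in the same slices and linked peptides near the top.

Finally, its position must be interpreted. The cross-linked polymerase runs near 1 MDa in DDM but at many times that in SDS. Unfolding and the running conditions may explain this without any added partners. To separate the possibilities, add SDS to cleared digitonin and DDM extracts, and run them on one gel with the direct SDS extract and an SDS control containing no DSBU. A cross-link-dependent surplus high in the direct lane favors better recovery. The same pattern in a mild extract favors slower migration.

Use 1 mM DSBU with SDS, report the polymerase's mass as apparent, and do not claim a larger assembly from its position alone.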